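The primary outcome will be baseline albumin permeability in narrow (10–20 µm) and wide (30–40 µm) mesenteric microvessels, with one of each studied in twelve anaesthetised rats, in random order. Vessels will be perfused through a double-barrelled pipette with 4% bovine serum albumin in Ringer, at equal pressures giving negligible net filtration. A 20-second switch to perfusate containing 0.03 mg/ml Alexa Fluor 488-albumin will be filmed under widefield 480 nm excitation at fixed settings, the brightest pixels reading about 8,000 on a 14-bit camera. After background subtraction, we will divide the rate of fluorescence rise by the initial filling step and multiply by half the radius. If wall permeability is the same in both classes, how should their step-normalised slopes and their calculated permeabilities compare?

With equal wall permeability, the narrow vessels should have step-normalised slopes roughly 2.3 times those of the wide vessels, taking typical diameters of 15 and 35 µm, while the calculated permeabilities should agree.

The filling step measures labelled albumin in the lumen and scales with radius squared. The subsequent rise measures albumin crossing the wall and, with negligible filtration, scales with permeability times radius. Their ratio is therefore 2P/r, and multiplying by half the radius recovers P.

This requires fluorescence to be proportional to the amount of tracer in both classes. Self-absorption could in principle shrink the step in wider vessels, but roughly 0.5 µM albumin carrying a few dyes per molecule absorbs well under 1% of the excitation light across 40 µm. The brightest pixels also sit at only half the camera's range, so the step is not clipped.

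We will compare permeabilities within each rat and report the mean narrow-to-wide ratio with its confidence interval. A ratio clearly different from one will indicate a difference between the walls.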